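The earliest-born neurons of mouse cortex take up almost no label from small tracer injections into descending pathways. If every unlabelled cell is assumed to project within the forebrain, this whole cohort is classified without evidence, and the apparent birth order can reverse.

Gene deletion with Htr3A-Cre is also patchy. For reasons unknown, many marked interneurons keep the receptor currents that they should have lost, and pooling them blunts the effect. In each case, cells beyond the tool's reach end up in the wrong group.

Consider a worked case.

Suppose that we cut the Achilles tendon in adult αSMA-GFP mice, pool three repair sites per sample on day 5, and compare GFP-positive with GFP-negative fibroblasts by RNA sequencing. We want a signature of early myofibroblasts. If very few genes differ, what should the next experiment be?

Group membership again rests on presumed coverage. Dark myofibroblasts would resemble the untraced cohort in being classified by default, and the escaping interneurons in weakening the contrast. A real signature could be abandoned.

After cardiac infarction, this reporter is nearly 90% pure on day 4 but misses about four fifths of αSMA-positive cells, probably through delay. Both measures top 90% on day 10. Whether tendon shares the problem needs checking, so next co-stain day 5 fibroblasts for αSMA and GFP. If the dark gate is contaminated, validate a later day, or pilot an RNA-preserving fixation and sort on αSMA antibody. Confirm before sequencing that the negative fraction is depleted of αSMA protein and Acta2 RNA.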